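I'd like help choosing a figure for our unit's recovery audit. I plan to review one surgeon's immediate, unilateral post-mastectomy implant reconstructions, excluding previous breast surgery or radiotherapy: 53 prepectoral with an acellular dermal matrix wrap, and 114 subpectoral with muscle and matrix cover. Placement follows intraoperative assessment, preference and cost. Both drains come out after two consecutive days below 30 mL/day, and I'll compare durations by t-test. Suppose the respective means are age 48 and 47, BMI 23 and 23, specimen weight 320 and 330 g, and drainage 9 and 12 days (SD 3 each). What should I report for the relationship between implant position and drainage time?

Report that drainage lasted a mean of 3 days less after prepectoral than after subpectoral reconstruction: 9 versus 12 days, with a 95% confidence interval for the difference of about 2 to 4 days (p < 0.001). With an SD of 3 days and groups of 53 and 114, the standard error of the difference is 0.5 days, giving a t value of about 6.

Since placement wasn't randomised, it is reasonable to ask whether the subpectoral patients were simply older, heavier or had more tissue removed, all of which can prolong drainage. To explain a gap of a full standard deviation, those imbalances would need to be large. Here, mean BMI is identical, age differs by one year, with the prepectoral group the older, and specimen weight differs by 10 g, or about 3%. Even if every extra 100 g added a whole day of drainage, that would account for only 0.1 day. Adjusting for these variables should leave your estimate essentially unchanged. Both groups also share the same surgeon, exclusions and drain removal rule.

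Put the baseline characteristics in a table, describe how placement was chosen, and, if the figures come out as you suppose, write: "Prepectoral placement was associated with a 3-day (25%) shorter mean drainage time than subpectoral placement (9 versus 12 days; 95% CI for the difference, 2 to 4 days; p < 0.001)."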